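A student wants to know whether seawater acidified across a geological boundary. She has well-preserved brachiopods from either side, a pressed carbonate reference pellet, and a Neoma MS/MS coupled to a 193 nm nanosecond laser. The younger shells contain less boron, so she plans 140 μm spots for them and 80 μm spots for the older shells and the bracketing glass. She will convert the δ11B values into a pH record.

**1. How could her plan distort the record?**

It could hide acidification. With this equipment, carbonate δ11B tends to read high when the sample spot exceeds the glass spot, which would inflate the younger shells' pH. Reasoning from plasma loading or older spectrometers would lead her to expect an error in the opposite direction.

**2. How should she collect the data?**

She should let the shell with the least boron set the diameter. Around 40 mV of 11B on 10^11 Ω amplifiers usually gives precision better than 1‰ and needs roughly 10 μg/g boron. A sensible starting point is 50–80 μm at 4.5 J/cm² and 12 Hz.

Above all, the shells, pellet and glass must share that diameter to within 10 μm, along with fluence, repetition rate and ablation mode. If the shells need wider spots, she must widen the glass spots too and recheck accuracy. She should not shrink the pellet's spot to equalise ablated mass, even if it ablates twice as fast as glass. Doing so costs precision without improving accuracy.

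**3. What must she verify before calculating pH?**

First, in a session able to resolve shifts below 1‰, she should fix the glass diameter and measure a homogeneous carbonate three times each at smaller, equal and larger diameters. She then calculates

bias(d) = δ11B(d) − δ11B(matched diameter)

and plots it against (d/d_standard)². The plot should be roughly flat below one and climb above it. If the climb persists in shallow transects, down-hole fractionation is an unlikely cause. The trend has a narrow evidence base and varies with material and mode, so it provides no general correction.

Next, she should calculate measured minus accepted δ11B for secondary standards spanning the shells' textures and B/Ca. Offsets should fall within combined uncertainty and show no trend with signal or B/Ca.

Finally, she should clean the skimmer cone between sessions, since deposits add their own bias.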